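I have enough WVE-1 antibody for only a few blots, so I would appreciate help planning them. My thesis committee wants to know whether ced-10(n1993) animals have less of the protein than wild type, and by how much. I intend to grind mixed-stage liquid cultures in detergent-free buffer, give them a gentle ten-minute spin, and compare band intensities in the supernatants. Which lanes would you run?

Run uncleared homogenate from each strain, alongside its supernatant and its pellet resuspended to the supernatant's volume. Even a 1,000 rpm spin separates WVE-1 into two fractions, and ced-10(n1993) sends more to the pellet than wild type does. This mutant also has less WVE-1 overall, so supernatants alone would exaggerate a real loss. Load equal volumes of the three samples, and check that pellet plus supernatant matches the equivalent input. Give your committee the ratio from the uncleared lanes, normalized for loading, as the size of the decrease.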